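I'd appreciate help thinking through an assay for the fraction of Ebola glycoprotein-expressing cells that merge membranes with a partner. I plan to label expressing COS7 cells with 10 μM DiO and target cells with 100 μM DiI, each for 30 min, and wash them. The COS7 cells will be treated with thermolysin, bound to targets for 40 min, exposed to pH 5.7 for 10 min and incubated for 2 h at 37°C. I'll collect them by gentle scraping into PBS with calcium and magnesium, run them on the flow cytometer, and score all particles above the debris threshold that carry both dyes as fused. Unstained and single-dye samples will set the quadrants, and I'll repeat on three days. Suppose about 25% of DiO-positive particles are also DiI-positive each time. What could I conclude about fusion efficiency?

Let's follow one green COS7 cell. After thermolysin, we press it against red targets for 40 minutes so that it sticks, give it ten minutes of acid and leave it for two hours at 37°C. Whether or not it fuses, it spends that time strengthening its contacts. Then we lift it gently in calcium and magnesium, which preserve cadherin and integrin adhesion, with no protease. Nothing has made it let go of its partner.

It now passes the laser with a red cell attached, and we record one particle carrying both colours. Our gate accepts everything above debris, and single-dye samples cannot reveal the problem because they contain no mixed pairs. We would need only one green particle in four to carry a target to explain the entire result. After nearly three hours of deliberate contact, that is quite plausible, and it would recur on all three days.

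Our cell could also pick up red membrane fragments or dye aggregates, especially from targets stained at 100 µM. These dyes move poorly between intact membranes, so after good washing we would expect this to be the smaller contribution, although scraping adds fragments.

We can therefore conclude only that 25% of green particles are associated with red dye. That combines attached pairs with true membrane merger and probably overstates fusion, by an amount these data cannot reveal. We should harvest with trypsin and EDTA, triturate to separate unfused partners, and check by microscopy that double positives are single bodies with intermixed dyes. Pulse-width gating helps, but strict singlet gates can discard real fused cells. We should subtract the background from identically handled mock-transfected cocultures, and compare a sample without thermolysin or acid. The excess then estimates lipid mixing, including hemifusion, and needs correcting for the fraction of COS7 cells actually expressing glycoprotein. Claiming complete fusion would require content mixing as well.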